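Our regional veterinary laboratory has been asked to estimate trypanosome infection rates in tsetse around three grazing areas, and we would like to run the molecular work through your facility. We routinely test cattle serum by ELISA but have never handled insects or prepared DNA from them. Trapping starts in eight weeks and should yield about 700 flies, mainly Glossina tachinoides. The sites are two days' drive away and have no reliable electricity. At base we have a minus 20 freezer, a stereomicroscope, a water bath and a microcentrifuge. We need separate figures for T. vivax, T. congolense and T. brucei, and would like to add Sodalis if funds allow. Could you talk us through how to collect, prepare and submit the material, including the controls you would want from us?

The simplest plan is to send us whole flies in ethanol and leave the DNA extraction to us, so you need no cold chain.

Set biconical traps along riverine vegetation and empty them at least daily, greasing the poles against ants. Kill the flies and place each in a 2 ml screw-cap tube with 1.5 ml of undenatured 95% ethanol and a pencil label. Record species, sex, trap, GPS position, date and whether it is teneral (never fed). Take 800 tubes and three litres of ethanol, and clean forceps between flies with 10% household bleach, then water.

Keep tubes shaded. At base, confirm identifications under the stereomicroscope, replace the ethanol and store at minus 20, away from cattle samples. Include one ethanol-only tube per site per day, dipping the cleaned forceps in it. We would add extraction blanks, PCR positives and negatives, and a tsetse gene check.

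We would extract only the head with proboscis. DNA from merely swallowed trypanosomes seems to clear from heads within a day, but can last a week in abdomens, inflating rates. Heads yield all three species, even T. brucei, but miss midgut-only infections. Their sensitivity is uncertain, and checking it would mean dissecting some fresh flies.

ITS1 PCR distinguishes T. vivax, T. congolense and the T. brucei group, and Sodalis can be added later from the same extracts. About 230 flies per area estimates a 5% rate to within roughly three percentage points, although positives can still reflect a meal in the past day and do not prove a fly can transmit.

Start on permits and ethanol shipping arrangements now, and if possible send 20 trial flies with their spreadsheet before the main trip.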